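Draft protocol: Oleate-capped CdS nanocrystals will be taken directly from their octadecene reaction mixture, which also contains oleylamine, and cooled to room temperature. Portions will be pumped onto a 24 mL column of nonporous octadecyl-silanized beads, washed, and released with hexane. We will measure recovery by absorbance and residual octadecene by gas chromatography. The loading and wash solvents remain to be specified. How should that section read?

Comments: The main impurity in this feed is also the liquid best placed to attach the product to the packing. When one substance has both roles, the order of operations matters. Dissolve it too soon and the particles are left suspended in the moving stream. Let it coat the support first and impurities can be drawn out while the particles stay behind.

Octadecene has this double role for CdSe/ZnS dots, which don't stick to the beads merely by being precipitated. Filling the blank with a customary antisolvent such as ethanol could therefore send CdS to waste as well. That remains a suspicion for this formulation, so the section should begin with a check, and then capture the oil under a solvent it won't mix with.

1. Shake crude and beads with methanol, and separately with ethanol. Inspect under UV, or by colour if emission is weak. Methanol should give coated beads. Proceed only if it does.
2. Inject a dye pulse and record the volume that elutes 99.5% of it as VE.
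3. Condition with methanol, and load 2 mL of crude together with methanol at up to 10 mL/min. Reduce the load if the band passes three quarters of the bed.
4. Pass about 2 VE of methanol through the column.
5. Follow with about 0.5 VE of ethanol to extract more of the remaining oil and ligands. Shorten this wash if particles appear at the outlet, then collect the product in hexane.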